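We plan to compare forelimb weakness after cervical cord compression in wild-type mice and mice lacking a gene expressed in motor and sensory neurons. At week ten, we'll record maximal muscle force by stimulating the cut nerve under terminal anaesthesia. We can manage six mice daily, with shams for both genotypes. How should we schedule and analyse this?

Best answer: Your deletion could affect two things, which matters whenever both feed one score, because the incidental one can decide the ranking. In compression models, stronger but more pain-sensitive mice can take shorter, wider steps, probably through guarding. Gait therefore needs sensory tests beside it, with motor capacity judged by swimming and endpoint rotarod.

Guarding, however, requires an animal that is controlling its own limb. Yours will be unconscious, with the muscle disconnected from the cord and driven electrically, so reluctance cannot lower the reading.

Go ahead as usual. Balance the four groups across days, blind the operator, count each mouse as one replicate, and test the genotype-by-compression interaction. Lower force can be read as muscle weakness.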